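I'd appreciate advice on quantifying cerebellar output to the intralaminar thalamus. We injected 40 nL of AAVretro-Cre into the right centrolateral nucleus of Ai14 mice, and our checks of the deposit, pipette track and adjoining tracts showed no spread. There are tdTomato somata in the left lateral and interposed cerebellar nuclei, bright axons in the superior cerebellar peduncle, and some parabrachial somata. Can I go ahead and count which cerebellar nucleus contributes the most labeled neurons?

Yes, ordinary counting will answer that. Parabrachial labeling is a concern when AAV1-Cre is placed in the cerebellar nuclei and distant label is credited to the cerebellum. In that design, virus may run down the peduncle and infect parabrachial neurons, adding their targets to the map.

Your virus went into the thalamus, and you are identifying source neurons by where their cell bodies lie. The parabrachial somata simply represent another input to the injected region, and the peduncle is bright because it carries the axons of your labeled cerebellar cells.

1. Sample evenly spaced sections through the cerebellar nuclei on both sides.
2. Draw nuclear borders from a counterstain and an atlas, with the tdTomato channel hidden.
3. Count somata by the same criteria throughout.
4. Divide each nucleus's count by that mouse's total across the cerebellar nuclei.
5. Summarize those fractions with the mouse as the unit of replication.

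Describe the results as shares of labeled neurons, since retrograde uptake differs among cell types and counts do not measure synaptic strength.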